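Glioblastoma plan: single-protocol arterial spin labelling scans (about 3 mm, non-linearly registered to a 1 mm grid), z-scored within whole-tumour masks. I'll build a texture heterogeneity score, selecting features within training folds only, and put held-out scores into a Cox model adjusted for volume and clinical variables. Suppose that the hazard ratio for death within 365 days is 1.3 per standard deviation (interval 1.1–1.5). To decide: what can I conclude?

If this result proved wrong despite clean validation, the cause would have to be something shared by training and held-out patients. Resampling is one candidate. Moving 3 mm data onto a 1 mm grid adds no information, so the finest texture partly reflects interpolation and local warping, and cross-validation would reproduce that faithfully.

To create a mortality association, however, the artefact must itself track survival. With one protocol and one pipeline, interpolation acts much alike across patients, mainly smoothing the data and weakening real differences. Its most plausible link to outcome is tumour size, since small tumours contain fewer native voxels and proportionally more edge. Volume is already in the model. Residual effects of shape or deformation would need to be strongly prognostic beyond volume and clinical variables to produce the whole association, which is possible but unlikely. Recomputing the score at native resolution would be a reasonable sensitivity check.

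A second concern is what the score represents. Whole-tumour masks include necrosis, and z-scoring removes absolute perfusion level and amplitude. The score therefore describes relative spatial pattern, which may partly reflect a necrotic core beside a perfused rim. That limits the biological interpretation without undermining its prognostic value.

The supported conclusion is that greater perfusion texture heterogeneity is associated with earlier death within the first year, with about 30% higher hazard per standard deviation (compatible with 10 to 50%), after adjustment for volume and the included clinical variables. Selecting features within training folds makes this a credible, internally validated association. It does not establish causation, structure at the 1 mm scale, or clinical usefulness on other scanners and cohorts.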